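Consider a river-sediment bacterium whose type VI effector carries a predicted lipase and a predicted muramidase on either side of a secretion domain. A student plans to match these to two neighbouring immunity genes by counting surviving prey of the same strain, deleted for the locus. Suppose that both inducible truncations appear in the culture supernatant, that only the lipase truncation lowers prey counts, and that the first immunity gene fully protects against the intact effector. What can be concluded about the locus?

These results leave the muramidase undecided. Killing depends on the prey and the dose as well as on the enzyme. One Aeromonas cell-wall domain is secreted and functional, yet spares kin without its immunity gene. The cause and prevalence of this behaviour are unknown, so the student must test her own case.

With secretion established, she should express the muramidase in the periplasm of another species, such as E. coli, against a secretion-domain control. A negative result calls for an expression check and leaves activity unresolved. A positive result shows activity, though not killing on delivery.

Testing delivery takes three changes made together: the susceptible prey, stronger induction, and an attacker without its other antibacterial effectors. Kin are immune to those effectors, but in foreign prey their killing would conceal the muramidase. She should identify them by comparing wild-type and secretion-deficient secretomes, and preserve immunity and structural genes when deleting them. The resulting attacker must kill only when the full effector is supplied.

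She should then give the new prey neither, either or both immunity genes, and pair the muramidase with the one that alone blocks its truncation.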